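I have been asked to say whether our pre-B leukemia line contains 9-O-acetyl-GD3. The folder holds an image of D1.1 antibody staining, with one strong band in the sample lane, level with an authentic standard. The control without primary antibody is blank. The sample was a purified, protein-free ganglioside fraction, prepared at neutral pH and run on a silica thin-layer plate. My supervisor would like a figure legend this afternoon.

A hasty legend warning that this band might be protein would cast doubt on a sound result. That concern belongs to lysates and whole cells. In pre-B leukemia lysates, D1.1 detects numerous proteins, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa, so cell staining cannot be credited solely to lipid. Here, however, only purified lipids went onto the plate. I will read the overlay in the usual way and write that the line contains a D1.1-reactive ganglioside that migrates with authentic 9-O-acetyl-GD3.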